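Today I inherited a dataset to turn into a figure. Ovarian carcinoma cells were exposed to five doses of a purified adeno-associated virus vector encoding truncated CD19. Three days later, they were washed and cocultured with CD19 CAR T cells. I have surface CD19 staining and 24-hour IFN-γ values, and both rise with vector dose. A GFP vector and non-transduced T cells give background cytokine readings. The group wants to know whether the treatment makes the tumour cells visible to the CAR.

More virus gives more cytokine, so I should ask whether the particles themselves could be the stimulus. That can happen when the CAR's antigen is on the virion surface, as with a herpesvirus envelope protein. In that case I would want particles tested without targets, plus an independent readout of cell recognition.

Here the particle is a purified, non-enveloped capsid. It contains DNA encoding CD19, but the membrane protein appears only once a cell expresses that DNA. Leftover vector offers this CAR nothing to bind, so I have no reason to request particle-only wells.

I will do the standard analysis. The first panel will show the percentage of CD19-positive cells at each dose, and the second will show IFN-γ with replicates and controls. The GFP vector covers nonspecific effects of transduction, and the non-transduced T cells show that the response requires the CAR. I will also plot cytokine against CD19 staining.

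My legend will say that vector-treated tumour cells display CD19 and are recognised by the CAR T cells. Killing was not measured, so I will leave it out.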